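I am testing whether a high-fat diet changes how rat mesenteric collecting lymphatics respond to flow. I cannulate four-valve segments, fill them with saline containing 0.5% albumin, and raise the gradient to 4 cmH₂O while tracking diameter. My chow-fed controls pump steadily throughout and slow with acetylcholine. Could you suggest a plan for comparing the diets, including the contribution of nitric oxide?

Shorten your segments to two valves. Even healthy three- or four-valve segments rarely show flow inhibition at these gradients, probably because their resistance limits shear, so your comparison could miss a dietary effect. Most two-valve controls should slow. If you need the length, add 1 mM L-arginine to the luminal saline in both groups and report the responses as enhanced. Arginine often defeats 100 µM L-NAME, so test nitric oxide dependence in separate, unsupplemented two-valve vessels, before and after blockade. Evidence is limited, so pilot this in controls first.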